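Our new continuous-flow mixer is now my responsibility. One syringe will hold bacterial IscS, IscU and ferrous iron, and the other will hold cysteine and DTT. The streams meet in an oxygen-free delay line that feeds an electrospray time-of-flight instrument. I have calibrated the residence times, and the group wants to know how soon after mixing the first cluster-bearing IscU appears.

Whatever fills those syringes has to sustain catalysis. Standard ammonium acetate inhibits assembly by IscS, so I could mistake a buffer-induced delay for a mechanistic lag. Both syringes will therefore get anaerobic 200 mM ammonium formate, pH 8.0.

Even that is slower than Tris/NaCl. I will first record cluster growth at 456 nm in both media, without oxygen, and divide the initial slopes to size the slowdown. Only after comparing the flow data with the optical formate trace will I interpret an onset time, and I will not call it physiological.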